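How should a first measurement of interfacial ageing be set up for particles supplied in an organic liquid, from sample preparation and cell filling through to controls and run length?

Normally, start by saturating the particle-free organic liquid and the aqueous phase with each other overnight at the measurement temperature, since transfer between them can mimic ageing. Dilute the stock into that organic phase, sonicate briefly, and check by eye and DLS that it stays dispersed for the run length. In liquids such as octanol, dissolved water may make charged particles aggregate and settle, so also test the dry liquid, alone and over the aqueous phase, matching the cell's material and depth. If water promotes settling, start dry and use only the period before a deposit forms. About 0.01 to 0.1 wt% is a reasonable start. Ask the supplier about dispersants, and if the carrier is water-miscible, exchange it or use it to spread a small dose.

Use a clean double-wall ring, or a bicone for stiff films. Fill with the aqueous phase, say 10 mM NaCl at a recorded pH, position the probe at the surface, and gently run clean organic phase down the wall. Record a baseline for 30 minutes, then add the particles as a concentrate and call that time zero. Cover the cell and keep temperature and liquid depths consistent.

Measure every few minutes at 1 rad/s and about 0.1% strain for 12 to 24 hours, settling permitting. Finish with a frequency sweep and then a strain sweep to confirm that you stayed in the linear range.

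Run a full-length blank, the particle-free supernatant to reveal additives, and three fresh repeats. If G′ keeps climbing, halve the organic depth at the same concentration. A much lower modulus suggests that particles are settling onto the interface. The probe can't tell sediment from a film, so check adsorption separately by pendant drop.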